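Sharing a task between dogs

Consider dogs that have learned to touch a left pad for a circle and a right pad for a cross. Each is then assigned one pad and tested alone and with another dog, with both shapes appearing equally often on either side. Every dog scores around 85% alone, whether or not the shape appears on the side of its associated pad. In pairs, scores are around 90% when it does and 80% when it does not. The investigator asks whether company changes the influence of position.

A hurried report can mistake a forced zero for indifference to position. Animals that keep answering every trial after two-choice training score 50% at both compatibility levels, and must learn to withhold before their baseline means anything.

These dogs score 85% alone, which is impossible without selectively leaving the pad untouched. No retraining is needed. Proceed with a binomial mixed model of correct responses, including a random effect for dog, and test the compatibility-by-condition interaction. Because laboratories have obtained differing results, inspect its confidence interval and the individual dogs' effects before generalising.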